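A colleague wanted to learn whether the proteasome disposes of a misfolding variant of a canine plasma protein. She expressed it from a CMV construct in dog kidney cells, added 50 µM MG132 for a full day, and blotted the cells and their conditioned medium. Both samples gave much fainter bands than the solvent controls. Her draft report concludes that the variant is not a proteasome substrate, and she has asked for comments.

Bands can fade in both places when harsh, extended MG132 exposure reduces the construct's mRNA, which a heterologous promoter does not prevent. Lost synthesis can then swamp any protein rescued, so her conclusion is premature. The evidence for this effect is slim, and she should test it directly. She needs RT-qPCR on matching DNase-treated samples, with stable references and controls omitting reverse transcriptase. A 2^(−ΔΔCt) value clearly below one would mean that her blots neither show nor exclude proteasomal disposal. She should then measure turnover by a short chase under milder treatment.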